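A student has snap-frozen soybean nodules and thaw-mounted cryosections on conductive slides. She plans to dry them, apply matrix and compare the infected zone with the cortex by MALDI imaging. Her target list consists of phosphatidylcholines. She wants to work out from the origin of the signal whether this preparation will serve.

A pixel's signal requires molecules that remain in place and reach the matrix. Protein-bound N-glycans must first survive washes and be enzymatically released, which can fail in unfixed plant sections. Formalin fixation and paraffin embedding are therefore their default, although results vary between laboratories and need checking locally.

Phosphatidylcholines, however, enter the matrix directly, without washing or digestion, so that failure cannot arise. Paraffin processing would actually extract them. It follows that she should use her cryosections as planned, confirming on one that the lipid signals follow the anatomy.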